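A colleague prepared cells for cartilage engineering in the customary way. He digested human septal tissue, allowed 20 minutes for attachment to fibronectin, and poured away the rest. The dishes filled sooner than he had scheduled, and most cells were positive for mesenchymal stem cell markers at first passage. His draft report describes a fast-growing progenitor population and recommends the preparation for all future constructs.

The recommendation is premature. His dishes probably filled early because around half of septal cells can attach, far above articular expectations. Unattached and unsorted cells grow comparably and gain the same markers, and selection has no established matrix benefit.

He should repeat the preparation with several donors, count attachment, and retain all three populations. At the same passage, he should compare three-dimensional matrix, along with collagen I and II expression and three-lineage differentiation, where findings conflict. The evidence is modest and laboratories differ, so this check matters. Meanwhile, unsorted cells are a sensible default.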